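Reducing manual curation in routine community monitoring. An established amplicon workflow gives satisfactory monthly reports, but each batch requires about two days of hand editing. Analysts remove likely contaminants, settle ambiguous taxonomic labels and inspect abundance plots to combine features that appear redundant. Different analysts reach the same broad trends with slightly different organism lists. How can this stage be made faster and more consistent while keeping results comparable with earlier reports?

Turn the analysts' decisions into a versioned lookup table and a short script, and review only the exceptions. Most abundant features recur each month, so much of those two days probably goes on decisions already made. Key the table on exact sequence, recording the reporting name, contaminant status, merge group and reason. Seed it from past reports, settle disagreements once, and keep the upstream workflow fixed.

For contaminants, run decontam against extraction blanks, starting with the prevalence method at its default threshold of 0.1. With few blanks per batch, pool those from comparable runs. Review abundant flagged features, because real community members also leak into blanks.

For taxonomy, freeze the classifier and database version, use one confidence cutoff, such as 80% bootstrap support, and report the deepest rank that passes. Give indistinguishable species a standing group label, and keep a synonym list linking old and new names.

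Merging by eye is probably where the lists diverge most. Redundant features are often different 16S copies from one genome. Have the script propose groups from the whole archive, requiring near-identical sequences, shared occurrence and tight covariation in samples with adequate counts. Tune the cutoffs on merges everyone accepts. Ratios alone cannot decide, since distinct organisms can track each other, and true copies can drift when strains carry them in different proportions. So BLAST each proposed pair once against whole genomes of the assigned taxa and their relatives. Merge if both match exactly at separate loci in one genome, keep clearly different taxa apart, and flag the rest as unresolved, counting them both ways, since your strain may be unsequenced. If the reports only need genera, summing at that rank is simpler and removes this step.

Before switching, reprocess six to twelve past batches, including some not used to set the rules, and compare organism lists, abundances and conclusions. Accept the script if it differs from the reports no more than analysts differ from each other. Then run both methods for two cycles, mark the changeover and supply a recalculated historical series, since richness may shift.

Thereafter, analysts need only inspect failed controls, merged pairs whose ratio changes, and new features above roughly 0.5% or on a watch list, adding each ruling to the table.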